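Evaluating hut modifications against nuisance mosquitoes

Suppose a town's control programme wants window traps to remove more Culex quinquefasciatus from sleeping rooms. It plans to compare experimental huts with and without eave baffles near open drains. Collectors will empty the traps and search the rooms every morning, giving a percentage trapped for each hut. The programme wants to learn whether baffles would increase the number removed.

Removal is measured by the number trapped. The percentage also depends on the room collection, and it rises whenever that collection alone shrinks.

Among female anophelines, baffles can increase the trapped share by some 20 percentage points while catch shows no detectable improvement. This behaviour is known from double 3D-Screen traps at a single site in Tanzania, and laboratories do not all find it. Culicine catches may sometimes truly increase, so the programme must examine its own Culex counts.

Operate both treatments on the same nights, and rotate treatments and sleepers among huts. Record trap, room and combined counts per hut-night, keeping species separate because their catches can move in opposite directions. Fit a count regression to each outcome with terms for treatment, hut, sleeper and date. The resulting baffled-to-open ratios reveal whether the trap, the room or both have changed.

A confidence interval for the trap ratio that includes one demonstrates no gain, although a wide interval may leave a worthwhile gain open. Recommend baffles for extra removal when the whole interval exceeds one.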